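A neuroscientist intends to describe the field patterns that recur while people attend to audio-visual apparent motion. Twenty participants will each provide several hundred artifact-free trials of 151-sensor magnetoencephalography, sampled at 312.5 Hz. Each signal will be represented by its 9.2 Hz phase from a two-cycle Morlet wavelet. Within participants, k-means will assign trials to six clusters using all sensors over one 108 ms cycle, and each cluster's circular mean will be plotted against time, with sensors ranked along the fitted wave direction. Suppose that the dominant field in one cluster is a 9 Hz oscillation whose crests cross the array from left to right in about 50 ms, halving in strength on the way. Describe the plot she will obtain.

She will obtain smooth diagonal bands of phase, with no fading from one side of the array to the other. With time on the horizontal axis and sensors ranked from left to right up the vertical axis, each band will slope upwards, reaching the last sensor about 50 ms after the first. Every row will pass through almost one full cycle of the colour scale.

The slope follows from the travel time. A 9 Hz oscillation has a period of about 111 ms, so a 50 ms crossing puts the rightmost sensors about 0.45 cycles, or roughly 160 degrees, behind the leftmost. At 3.2 ms per sample, this delay spans about 16 of the window's 34 samples. A two-cycle wavelet has a broad passband, so centring it on 9.2 Hz captures the 9 Hz oscillation readily.

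The halving in strength will not appear because each signal has been reduced to its phase, which discards amplitude. Could the weaker signal blur the bands on the right? It may make single-trial phases somewhat noisier there, but this oscillation dominates the field, and several hundred trials divided among six clusters leave dozens for a typical mean. Random errors will largely average out without shifting the mean angle. Clustering on phase also groups trials with similar timing, so their patterns reinforce one another, leaving the continuous tilted bands of a travelling wave.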